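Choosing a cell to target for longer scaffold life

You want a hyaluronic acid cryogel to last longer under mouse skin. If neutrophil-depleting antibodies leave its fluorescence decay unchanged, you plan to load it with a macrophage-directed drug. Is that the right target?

That result cannot select a target. Depletion spares roughly a sixth of implant neutrophils, and breakdown requires an oxidase that both cell types carry. Either might be responsible.

Count neutrophils in and around treated and control gels, using intracellular Ly6G, on day 1 and near the control half-life. If any persist, test gp91phox-deficient mice and irradiation with marrow rescue, remembering that both also affect macrophages. Then delete gp91phox in each lineage separately. No change excludes neither, so commit to a cell-specific drug only where deletion slows degradation.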